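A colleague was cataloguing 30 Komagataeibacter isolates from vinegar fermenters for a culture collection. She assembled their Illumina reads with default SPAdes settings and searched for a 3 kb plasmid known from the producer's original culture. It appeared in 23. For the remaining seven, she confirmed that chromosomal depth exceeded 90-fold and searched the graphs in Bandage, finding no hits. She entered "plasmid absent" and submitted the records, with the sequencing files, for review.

These seven entries claim more than her checks can show. Bandage displays the graph that SPAdes has already simplified, and an entire plasmid can be gone from it while remaining recoverable from the reads. High depth and success in 23 related isolates are no guarantee. Removal of sequence with unusual coverage may be responsible, but that is unproven, and how often this affects vinegar bacteria is uncertain.

She should amend the entries to "not detected in the assembly" and map each isolate's trimmed reads against its assembly and the plasmid together. She needs the proportion of the plasmid covered and its median depth relative to the chromosome's, judged against confirmed carriers and a negative control. Essentially complete coverage at carrier-like depth makes an isolate positive. Coverage restricted to a mobile element does not, and trace coverage calls for PCR on the sequenced DNA.

Running plasmidSPAdes may restore the missing sequence, although a second failed assembly would prove nothing. Only isolates with adequate reads and no plasmid-specific coverage should be catalogued as "not detected in the reads".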